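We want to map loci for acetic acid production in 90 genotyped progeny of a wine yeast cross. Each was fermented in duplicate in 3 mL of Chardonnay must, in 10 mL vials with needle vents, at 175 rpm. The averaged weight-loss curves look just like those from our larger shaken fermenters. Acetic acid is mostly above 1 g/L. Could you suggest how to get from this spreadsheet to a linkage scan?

Plan on measuring the phenotype again before you scan. Wine usually holds 0.2–0.6 g/L acetic acid, so high values throughout a cross suggest excess aeration. An agitated 3 mL culture can greatly overproduce both this acid and acetaldehyde while its mean CO2 curve tracks a bigger shaken fermenter. Agitation also increases replicate noise, which costs mapping power, and any loci you find might concern oxygen response.

1. Assay acetaldehyde in any well-sealed retained samples. Values well over 80 mg/L strengthen the suspicion.
2. Ferment both parents and two progeny six times each, under your present conditions and unshaken in 5 mL. Findings vary between laboratories, so this check matters.
3. Calculate each trait's within-strain coefficient of variation, 100 × SD / mean. Average over strains, then total kinetic and metabolite traits separately.
4. If the unshaken totals are lower, as I expect, rerun all progeny that way. Scan their mean acetic acid, using vials below 1.5 g/L residual sugar.

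Simply topping up to 5 mL on the shaker would leave extra noise and usually depress acetic acid relative to still cultures.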